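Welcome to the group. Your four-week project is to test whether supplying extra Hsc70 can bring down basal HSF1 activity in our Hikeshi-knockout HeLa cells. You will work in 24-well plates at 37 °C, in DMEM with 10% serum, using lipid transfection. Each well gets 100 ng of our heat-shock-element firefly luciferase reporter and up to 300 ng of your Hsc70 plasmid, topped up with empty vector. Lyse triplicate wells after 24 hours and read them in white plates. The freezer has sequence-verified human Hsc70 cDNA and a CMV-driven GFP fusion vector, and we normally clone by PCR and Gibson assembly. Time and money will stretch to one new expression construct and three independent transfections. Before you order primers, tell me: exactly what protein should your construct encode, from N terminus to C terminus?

The easy design is GFP fused to ordinary Hsc70, so let's check whether that protein could do the job. It is made in the cytoplasm, while the HSF1 driving our reporter is in the nucleus. At roughly 71 kDa, or nearly 100 with GFP, it is too large to diffuse efficiently through nuclear pores, and Hikeshi, its import carrier, is exactly what our cells lack. Hikeshi is best known for acting during heat shock, but if its loss raises HSF1 activity at 37 °C, a shortage of nuclear Hsc70 is the likeliest reason. We would risk adding chaperone to the wrong compartment and getting an uninformative negative. An SV40 nuclear localisation signal gives it an independent route through importins.

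Next, where can we put additions? Hsc70 ends in EEVD, which co-chaperones such as HOP and CHIP grip along with its free carboxyl group, so everything should go at the N terminus. Should we drop GFP? Its bulk could reduce activity, but N-terminal fusions with a flexible linker are generally tolerated, and with only one construct, seeing where it goes is worth that small risk.

Our readout also meets the chaperone. Firefly luciferase is an Hsc70 client, so better folding could mask repression, while heavy CMV-driven expression could lower the signal nonspecifically. Neither changes the design, but they justify a cheap control.

We'll encode, from N to C terminus, GFP without its stop codon, a GGS linker, the SV40 signal PKKKRKV, a GGGGSGGGGS linker, and full-length wild-type human Hsc70, ending in its native EEVD followed immediately by a stop. I'm confident this is the right construct, though whether it lowers HSF1 activity remains our experiment. Before lysis we'll confirm nuclear fluorescence, and we'll run parallel wells with a borrowed constitutive firefly reporter to check that any change depends on the heat shock element.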